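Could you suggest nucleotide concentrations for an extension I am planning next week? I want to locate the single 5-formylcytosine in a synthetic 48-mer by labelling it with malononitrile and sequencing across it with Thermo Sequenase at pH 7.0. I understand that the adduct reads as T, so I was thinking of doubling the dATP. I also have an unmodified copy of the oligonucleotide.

Under your conditions, the enzyme inserts G as well as A opposite this adduct, and A makes it pause, leaving bands that mimic termination. Doubling dATP would encourage that.

Use 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Extend both oligonucleotides without terminators alongside your sequencing reactions. If the adduct still causes a heavy stall, and mass spectrometry finds inserted A in that product, a lower dATP:dGTP ratio might help. If only a light stall remains, as expected, keep this mix and treat that band as background.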